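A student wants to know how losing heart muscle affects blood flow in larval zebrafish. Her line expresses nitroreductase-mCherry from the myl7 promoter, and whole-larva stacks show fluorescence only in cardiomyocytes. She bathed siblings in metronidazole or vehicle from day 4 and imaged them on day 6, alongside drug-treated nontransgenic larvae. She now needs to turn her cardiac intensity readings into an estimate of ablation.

Ablation requires both enzyme and drug. A bath supplies drug everywhere, so the enzyme's distribution determines which cells die. If the driver also labeled the nervous system, caudal vein injection could supply the missing cardiac selectivity. Here only cardiomyocytes carry the enzyme, so the bath is appropriate.

Each reading is background plus a signal roughly proportional to the surviving labeled cells. After background subtraction, treated mean / vehicle mean therefore estimates the fraction remaining. It follows that loss = 1 − treated mean / vehicle mean, which she can calculate from her existing images.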